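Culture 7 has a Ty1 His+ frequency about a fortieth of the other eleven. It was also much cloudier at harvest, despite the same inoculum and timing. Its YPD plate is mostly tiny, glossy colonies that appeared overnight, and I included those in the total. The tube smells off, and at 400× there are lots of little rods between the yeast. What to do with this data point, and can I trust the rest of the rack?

Exclude culture 7, because it is contaminated with bacteria. The tiny colonies inflated your total and pushed the frequency down. Recounting only yeast won't rescue it, since the bacteria also changed the growth conditions. Record the reason and report the other eleven.

Those are probably fine. Check each tube at 400× and its YPD plate for the same tiny colonies, especially the neighbors and those handled after number 7. If they are clean and their yeast totals are similar, keep them without repeating the experiment.

Before reusing the medium and diluent, incubate some uninoculated medium and a YPD plate spread with diluent at 30°C for two days. If other cultures show rods, repeat with fresh solutions and a freshly streaked colony, adding a blank tube to the rack.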